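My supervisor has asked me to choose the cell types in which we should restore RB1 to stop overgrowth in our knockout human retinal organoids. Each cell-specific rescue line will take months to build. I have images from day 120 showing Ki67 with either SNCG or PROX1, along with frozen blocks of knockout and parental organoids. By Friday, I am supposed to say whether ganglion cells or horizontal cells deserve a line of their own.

A quick ranking from these images could commit us to rescuing neurons that were never dividing. RB1-null cone precursors proliferate and can stain for SNCG and PROX1, so both apparent targets might be cone-like cells. Even a successful rescue could mislead me if its promoter were also active in those cells.

I need identity and Ki67 read together in each cell, which a neighboring section cannot provide. I will stain fresh sections for nuclei, Ki67, one lineage marker and RXRγ. If RXRγ marks parental ganglion cells, I will try CRX or OTX2, checking that it covers the overgrowth.

From z-stacks, I will keep lineage-positive, cone-negative cells as candidates and log double-positive cells separately. My decision will rest on Ki67-positive candidates divided by all candidates, plus candidate numbers per organoid, compared between genotypes. A lineage earns a line only if excess cycling persists and a VSX2 panel argues against progenitors. If the cycling belongs to cone-positive cells, I will recommend cones.

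This filter is not benchmarked, so I would like single-cell profiles to agree before we start cloning.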